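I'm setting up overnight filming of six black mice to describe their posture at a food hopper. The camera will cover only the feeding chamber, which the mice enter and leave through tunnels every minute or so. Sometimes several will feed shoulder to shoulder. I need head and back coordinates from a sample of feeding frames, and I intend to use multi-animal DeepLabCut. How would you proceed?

Start as you intend. Multi-animal DeepLabCut does lose keypoints in crowds, and for a group that stays on camera, a single-animal project trained on video with corrected identity markers recovers more. Your mice keep leaving, however. That project would predict all six even in an empty chamber, leaving you to delete every absent animal's points.

Train your model, hand-label some held-out scenes of shared feeding, and divide correct points by all true points. Count misplacements and identity mistakes separately. For this chamber, use multi-animal mode first.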